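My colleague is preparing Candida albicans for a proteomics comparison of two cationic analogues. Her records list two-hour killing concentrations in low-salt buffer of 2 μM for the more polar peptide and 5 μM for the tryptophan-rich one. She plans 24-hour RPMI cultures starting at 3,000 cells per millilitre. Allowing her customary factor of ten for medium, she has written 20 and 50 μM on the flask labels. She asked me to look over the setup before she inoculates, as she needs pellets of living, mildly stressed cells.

Close analogues can lose very different amounts of activity in salt, so they need not share a conversion factor. If the tryptophan-rich peptide tolerates salt, the sparse inoculum, long exposure and milder endpoint may cancel its small loss. It could inhibit growth near 5 μM, and 50 μM would leave nothing to pellet. The polar peptide may need tens of times its buffer value for the same inhibition.

I advised her to relabel after a pilot. She should test each peptide in twofold steps from 0.4 to 100 μM under her exact culture conditions, find where XTT reduction falls by 90%, and use a quarter to a half of that concentration.

Without a pilot, I would try 1.25 to 2.5 μM of the tryptophan-rich peptide and 16 to 30 μM of the polar one. These guesses rest on little evidence, and checking killing in phosphate-buffered saline would show whether I have judged their tolerance correctly. Either way, she should run a parallel dilution plate and confirm substantial but reduced growth, with mostly intact membranes, before extracting protein.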